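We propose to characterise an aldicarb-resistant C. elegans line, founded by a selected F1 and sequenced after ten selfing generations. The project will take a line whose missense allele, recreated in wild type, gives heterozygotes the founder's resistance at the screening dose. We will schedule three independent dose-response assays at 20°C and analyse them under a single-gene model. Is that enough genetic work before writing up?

Review: Many generations lie between this founder and its sequence, and propagation can replace a genotype with a fitter one. Heat-sensitive yeast, for example, can regain an unstable protein, possibly through compensating mutations selected during growth.

The corresponding danger in F1 screens requires a founder that depended on two heterozygous recessive mutations. One becomes homozygous and sufficient, and the other, if its homozygotes leave no offspring, probably vanishes before sequencing.

Here a single copy of one allele reproduces the founder's phenotype in a clean background. There is thus no required partner for breeding to have removed. The single-gene model is appropriate, and the three assays should proceed as scheduled.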